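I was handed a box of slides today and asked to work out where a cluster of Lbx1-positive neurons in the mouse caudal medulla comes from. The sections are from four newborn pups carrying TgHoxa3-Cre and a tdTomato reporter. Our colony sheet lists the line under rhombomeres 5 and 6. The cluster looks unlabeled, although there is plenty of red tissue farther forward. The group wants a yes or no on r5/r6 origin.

Most people would count the unlabeled cells and answer no. I can't, because this transgene recombines r5 and rostral r6 but skips caudal r6, a plausible source for my cluster. Bright tissue farther forward tells me nothing about that strip.

I need MafB-Cre, which covers both segments fully. I'll cross it, TgHoxa3-Cre and Egr2-Cre separately to one nuclear reporter. Support for the boundary is limited, so I'll measure each driver's caudal reach in matched E11.5 embryos, starting from the back edge of the Egr2-Cre r5 stripe.

For every animal, I'll divide the cluster's reporter-positive Lbx1 cells by all its Lbx1 cells. Label from all three lines means r5, label from all except Egr2-Cre means rostral r6, and label from MafB-Cre alone suggests caudal r6. I must also check for late Cre expression, since some mature neurons express MafB.

I can answer no only if MafB-Cre is negative and its coverage holds up. Today's slides argue against r5 and rostral r6 and leave caudal r6 untested.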